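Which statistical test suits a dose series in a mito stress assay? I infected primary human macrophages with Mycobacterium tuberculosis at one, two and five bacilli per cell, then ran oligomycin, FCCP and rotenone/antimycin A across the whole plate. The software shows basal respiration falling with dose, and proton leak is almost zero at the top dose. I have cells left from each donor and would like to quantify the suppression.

Before choosing a test, open the raw traces for your top dose. In heavily infected macrophages, oxygen consumption can climb after FCCP and the final inhibitors. The software subtracts that inflated value as background, which could create much of your trend. A trace ending above baseline invalidates the subtraction, but even positive results can be too low.

Use your spare cells to repeat the assay. At every dose, including zero, run at least six wells as before and six with vehicle replacing FCCP. Normalize, then average the vehicle wells' minima after rotenone/antimycin A to get a background for that dose and donor. Subtract it from the last baseline for basal respiration, and from the oligomycin minimum for leak. Don't rescue the old plate by deleting or zeroing negative wells.

This effect has not been widely replicated, so verify it by seeing whether the two sets match before the second injection but finish apart. Then fit a repeated-measures model across donors. Real suppression may well remain, though smaller.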